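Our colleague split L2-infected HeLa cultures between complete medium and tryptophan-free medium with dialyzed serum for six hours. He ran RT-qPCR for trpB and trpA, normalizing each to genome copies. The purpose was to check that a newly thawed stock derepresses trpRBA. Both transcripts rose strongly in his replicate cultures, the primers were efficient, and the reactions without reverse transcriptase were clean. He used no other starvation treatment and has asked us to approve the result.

The result can be approved. Medium withdrawal becomes a concern when someone looks for transcript loss downstream of tryptophan codons, finds none, and offers trpRBA induction as proof that starvation was severe enough. Repression can lift without ytgCR becoming polarized, probably because some charged tRNA remains. A negative of that kind needs a harsher treatment, such as indolmycin, and a positive control for polarity.

Here the question is whether the stock derepresses trpRBA. Tryptophan-free medium is adequate for that response, and six hours is a suitable interval. Although he measured two positions in one operon, each serves as a direct readout of induction, and his conclusion does not depend on their ratio.

He should finish the usual analysis by dividing each genome-normalized transcript level in the deprived cultures by its matched complete-medium value, then reporting the fold changes with their variation across replicates. Neither indolmycin nor interferon-gamma is needed. He can record that the stock derepresses trpRBA on tryptophan withdrawal and begin using it.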